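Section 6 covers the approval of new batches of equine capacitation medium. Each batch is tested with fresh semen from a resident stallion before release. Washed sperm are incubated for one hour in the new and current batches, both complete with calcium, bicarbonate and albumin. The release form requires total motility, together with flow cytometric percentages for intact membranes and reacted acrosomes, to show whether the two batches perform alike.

Most people would stain live and gate on singlets. That discards agglutinated motile sperm, lowering apparent integrity by roughly 20–30 points and overstating total acrosome reaction.

1. Measure total motility separately to provide a benchmark.
2. Apply fixable viability dye, then 2% paraformaldehyde, to capture membrane status before dispersal alters it.
3. Wash, treat with 1% Triton X-100, and wash into Accumax, so that clustered sperm are counted individually.
4. Add FITC-PSA to reveal acrosomes, and acquire.
5. Inspect microscopically if integrity falls well below motility, because clumps may remain.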